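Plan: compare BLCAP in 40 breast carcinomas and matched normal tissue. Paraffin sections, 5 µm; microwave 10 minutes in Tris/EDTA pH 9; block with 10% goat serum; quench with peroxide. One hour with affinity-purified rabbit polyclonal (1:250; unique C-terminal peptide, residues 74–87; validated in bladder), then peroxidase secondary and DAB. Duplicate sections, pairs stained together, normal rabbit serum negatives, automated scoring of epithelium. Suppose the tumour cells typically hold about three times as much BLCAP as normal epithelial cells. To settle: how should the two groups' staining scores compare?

I start with what makes the section brown. Antibody binds accessible BLCAP, and peroxidase deposits DAB in proportion, loosely, to the amount bound. More antigen should give more stain, provided the epitope is similarly exposed in both tissues. Alkaline heat retrieval is suitable, and staining pairs together removes much of the variation in development.

My first question is whether validation in bladder carries over to breast. An unrelated breast protein could bind the antibody, and normal rabbit serum would not reveal that. But to erase a threefold difference, it would have to favour normal epithelium and contribute about twice the true normal signal. With an affinity-purified antibody against a unique peptide, I see no reason to expect that.

Next I wonder about tissue composition. Normal breast is largely fat and stroma, whereas carcinoma is packed with epithelial cells, so a whole-section score could rise through cellularity alone. Scoring only epithelium deals with this. Larger tumour cells could spread their extra protein more thinly, but they would need about three times the volume to cancel the difference. That might happen in some very pleomorphic tumours, though I would not expect it across the series.

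Finally, DAB is not linear. Heavy deposits saturate, and background adds to both groups, so the contrast tends to be compressed. To lose it altogether, normal epithelium would have to be near saturation already, or both tissues below detection, and nothing in this protocol points to either.

I therefore expect the carcinomas to score higher than their matched normal epithelium in most of the 40 pairs, giving a clear group difference with some overlap and a few ties or reversals. The plan should recover the direction correctly. The score ratio need not be three, and for an intensity score it will probably be smaller.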